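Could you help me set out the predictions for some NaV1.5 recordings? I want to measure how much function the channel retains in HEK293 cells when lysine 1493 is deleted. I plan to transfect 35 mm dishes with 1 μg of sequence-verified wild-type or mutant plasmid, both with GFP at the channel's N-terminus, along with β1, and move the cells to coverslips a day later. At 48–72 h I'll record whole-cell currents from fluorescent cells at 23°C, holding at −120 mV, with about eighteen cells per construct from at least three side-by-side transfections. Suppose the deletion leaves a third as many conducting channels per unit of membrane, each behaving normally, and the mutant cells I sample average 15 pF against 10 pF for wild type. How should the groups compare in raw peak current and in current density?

Whole-cell peak current is the number of conducting channels multiplied by their peak open probability and single-channel current. Since each mutant channel behaves normally, only the number differs at a given voltage, and that number is channel density times membrane area.

Capacitance measures area, at roughly 1 μF/cm², so your 15 pF mutant cells have 1.5 times the membrane of the 10 pF wild-type cells. A third as many channels per unit of membrane, over 1.5 times the area, gives half as many channels per cell. Dividing by capacitance removes the size difference and recovers the factor of one third.

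For illustration, if wild type gives −3 nA at 10 pF, or −300 pA/pF, the mutant should give −1.5 nA at 15 pF, or −100 pA/pF. Divide each cell's current by its own capacitance before averaging. Expression varies considerably between transiently transfected cells, so your measured ratios will scatter around these expectations. With adequate voltage control, the current–voltage curves should have the same shape and peak at the same voltage, and normalized activation and inactivation curves should overlap.

The mutant should therefore show about 50% of the wild-type raw peak current and about 33% of the wild-type current density, with density being the measure of how much function it retains.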